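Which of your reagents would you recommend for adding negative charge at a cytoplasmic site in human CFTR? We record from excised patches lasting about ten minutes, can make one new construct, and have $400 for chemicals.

I'd use MTSES on an engineered cysteine, but only in a background that tolerates it. Otherwise, substitute aspartate or glutamate. C832A is not a safe default: it retains other cysteines, and even 50 µM cytoplasmic MTSES can inhibit it strongly and irreversibly, masking any effect at your site. This may not hold in every lab, so test MTSES and washout on your parent construct before cloning.

For your one construct, put the cysteine into Cys-less CFTR if you can get it and it passes that test, ideally with V510A and growth at 27 °C to help expression. MTSES adds one negative charge, reacts within seconds to a minute at an exposed site, and comes off with DTT, so each inside-out patch provides its own before and after. A small vial plus DTT should fit your budget.

A ten-minute patch allows this sequence:

- Activate with PKA and 1 mM MgATP for about three minutes, then record a minute of stable baseline without DTT.
- Apply 200 µM MTSES for one minute, or until the effect plateaus.
- Wash for a minute and record for another, since a covalent effect should persist.
- Apply 10 mM DTT for the remaining time, though reversal may be incomplete.

Keep the powder desiccated at -20 °C. Make a 100 mM stock in cold water, freeze single-use aliquots, and dilute immediately before application because it hydrolyzes in buffer. Check your PKA preparation for DTT, which will consume the reagent.

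If nothing happens, pretreat with DTT, wash thoroughly, and try 1 to 2 mM MTSES, on the parent too. Judge the effect after washout, because MTSES can also block the pore reversibly.

Spend any remaining money on positively charged MTSET. It can double or triple the current of C832A alone, so count only changes beyond the parent's. Opposite effects then argue for electrostatics, while similar effects suggest added bulk. Iodoacetate gives a smaller, irreversible negative adduct, but is generally too slow for your patches. If the site is probably buried, aspartate or glutamate is again the better use of your construct, accepting that you'll have to compare between patches.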